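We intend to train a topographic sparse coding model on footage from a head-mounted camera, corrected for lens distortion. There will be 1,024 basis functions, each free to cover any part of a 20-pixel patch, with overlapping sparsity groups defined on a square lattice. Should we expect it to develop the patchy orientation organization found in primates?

People will ask whether the lens bends your edges, but you are already correcting that.

I would look at how neighbors are defined. Yours are neighbors by index, while their locations in the input are left to learning. Under those conditions, order can be good over a few steps and absent over longer distances, so that unrelated neighborhoods land on top of one another in the input.

Your lattice may well grow colorful domains whose members are interleaved in the image, making the model seem more primate-like than it is. This is established for topographic ICA, whose grid pinwheels give way to salt-and-pepper in visual space. I suspect the same of your model, but it needs testing.

Unless you can verify smooth retinotopy over the whole lattice, judge the map made from fitted receptive-field centers. Remove bad Gabor fits and plot one unsmoothed, orientation-colored dot per unit. Then ask whether each orientation class is more clumped than 10,000 random scatters of equal size, trying four, five and six classes, and check any excess by permuting orientations among the dots. Before trusting a negative, plant synthetic domains with your unit count, field size and realistic scatter. The test should detect them.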